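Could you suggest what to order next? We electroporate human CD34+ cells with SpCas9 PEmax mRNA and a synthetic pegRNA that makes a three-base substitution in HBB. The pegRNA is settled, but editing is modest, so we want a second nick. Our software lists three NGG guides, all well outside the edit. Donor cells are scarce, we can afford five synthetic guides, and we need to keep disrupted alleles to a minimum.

Search the edited sequence for guides at NAG as well as NGG PAMs, and order the edit-specific ones first. Your three listed guides also recognize unedited DNA, so both strands can be nicked at once, which promotes indels. An edit-specific (PE3b) guide mostly waits until the edit is written. Few targets overlap an edit, and allowing NAG roughly doubles the pool. SpCas9 reads NAG weakly, but sometimes well enough.

On the strand opposite the pegRNA protospacer, list every 20-base protospacer followed by either PAM. Keep those where your substitution creates the PAM or changes the protospacer, ideally within ten bases of the PAM, however close the two nicks lie. Prefer NGG when selectivity looks equal. Spend leftover slots on NGG guides nicking 40–100 bases away.

Sequence replicate electroporations beside untreated and pegRNA-only cells. Of the guides that beat the pegRNA alone and meet your indel limit, take the best ratio of correct editing to indels. Omit the nick if none passes. Evidence for NAG guides is thin, so run this pilot before committing your donor stock.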